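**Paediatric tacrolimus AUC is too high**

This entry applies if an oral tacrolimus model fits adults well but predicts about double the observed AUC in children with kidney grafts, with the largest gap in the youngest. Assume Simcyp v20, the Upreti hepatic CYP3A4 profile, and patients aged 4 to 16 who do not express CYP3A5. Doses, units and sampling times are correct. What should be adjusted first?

**Look first at:** Intestinal CYP3A4 ontogeny. The Upreti option holds gut enzyme at the adult level for all ages, and that combination produces this pattern of overprediction.

**Fix:** Enter the liver's Upreti CYP3A4 ontogeny parameters for the gut as well. The curve exceeds adult levels in early childhood, so less drug escapes the gut wall and predicted exposure falls.

**Verify:** Findings vary from lab to lab. With the liver curve unchanged, run the flat gut and the Upreti gut, then compare each with your patients' AUC, peak and trough over the age range.

**Expect:** Most of the AUC bias and its dependence on age should go. On average, peaks remain some 40% too high, and troughs shift from too high to around a fifth too low. Tell anyone who doses by troughs.

**Avoid:** Diagnosing a liver problem by swapping to Salem with its defaults. That also swaps in a maturing gut curve and mixes the two effects.

If your data confirm the improvement, save the model with Upreti in both organs.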